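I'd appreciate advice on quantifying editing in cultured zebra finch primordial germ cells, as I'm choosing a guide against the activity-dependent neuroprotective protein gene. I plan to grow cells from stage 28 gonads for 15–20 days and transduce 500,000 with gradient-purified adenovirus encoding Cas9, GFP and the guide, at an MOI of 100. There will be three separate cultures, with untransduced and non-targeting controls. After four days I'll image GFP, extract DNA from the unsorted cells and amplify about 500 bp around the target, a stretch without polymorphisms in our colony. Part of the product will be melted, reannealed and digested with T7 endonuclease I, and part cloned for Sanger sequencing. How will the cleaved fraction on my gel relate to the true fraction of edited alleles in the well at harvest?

I start from what T7 endonuclease I recognises, which is distorted duplex DNA. If a fraction p of alleles carries varied indels, random reannealing leaves (1 − p)² of duplexes fully wild type, and nearly all the rest are mismatched. Ideally, then, 10% editing gives about 19% cleavage.

What could hide that signal? Single-base indels are often cut inefficiently, and identical mutant strands reanneal without a mismatch. Cas9 repair often favours a few small indels, so the loss can be substantial, perhaps roughly twofold, and could reverse the ranking of similar guides. Untransduced and somatic cells lower editing in the well, but they belong in the quantity you asked about.

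Could I see bands without editing? Colony polymorphisms are excluded, although zebra finch germ cells also carry a germline-restricted chromosome with divergent copies of some genes, invisible in blood DNA. I have no particular reason to expect these primers to amplify one, and your untransduced cultures would reveal it. I expect those lanes to be essentially uncut.

So I expect the cleaved fraction, f, to rise nonlinearly with editing, reaching at most about twice the edited fraction when editing is low. I would subtract control background and estimate p as 1 − √(1 − f), so that 20% cleavage gives about 11%. That converted figure will probably underestimate the true fraction in the well, while raw cleavage can fall on either side of it. I would use the gel for coarse ranking and the Sanger clones to identify missed small indels and frameshifts.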